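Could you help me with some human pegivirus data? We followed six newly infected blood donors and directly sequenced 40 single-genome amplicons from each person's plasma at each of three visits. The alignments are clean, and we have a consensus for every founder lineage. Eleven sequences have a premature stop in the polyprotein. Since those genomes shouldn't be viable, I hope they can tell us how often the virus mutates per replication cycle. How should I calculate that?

Most people would first treat all eleven stops as new mutations, reasoning that a dead genome leaves no descendants. But defective genomes can persist, probably by using proteins from intact genomes in the same cell. One mutation can then appear several times and inflate your rate. Count origins instead.

1. Look for host editing, seen as excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If it is present, give its target sites their own rate, merging repeats there only with evidence of common descent. Continue with the other sites.

2. Compare each sequence with its founder consensus. List the donor, lineage, visit, position and substitution for each stop made by one base change.

3. Pool each donor's three visits and count identical stops once. This matters most, because checking visits separately misses persistent stops. Keep matches separate if they come from different donors or clearly arose in different founder lineages. Call the total N.

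4. Sum the possible stop-creating substitutions over all 720 sequences, including identical ones, to obtain T.

5. Calculate μ = 3N/T per nucleotide per cycle, assuming equally likely substitutions. Multiply the exact Poisson limits for N by 3/T to get an interval.

6. Check the expected number of chance matches per donor, R × n(n−1)/2 × (μ/3)², for n genomes with R possible stop-creating substitutions each. With your 120 genomes, an R of 500 and a rate of 0.00003 would give about 0.0004, so merging would lose almost nothing.

7. Report the repeats and the estimate using all eleven stops. Persistence and shared linked mutations outside hotspots support inheritance, whereas one stop appearing in many donors suggests a hotspot or artifact.

Without hotspots, your estimate will probably still be high, since stops seen once may be inherited and reverse transcription adds errors. Compare it with a model of early diversification if you can.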